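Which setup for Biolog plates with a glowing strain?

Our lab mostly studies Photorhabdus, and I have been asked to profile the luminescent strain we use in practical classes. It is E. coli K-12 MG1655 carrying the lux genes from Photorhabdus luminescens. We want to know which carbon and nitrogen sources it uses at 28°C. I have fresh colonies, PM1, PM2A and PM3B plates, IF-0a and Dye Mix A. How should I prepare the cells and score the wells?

Most people would start with the manufacturer's protocol in IF-0a, and that is the right choice here.

You would need to depart from it if the cells were Photorhabdus. IF-0a is reported to inhibit their growth and respiration, and the few strains tested could not use inorganic nitrogen. They call for ammonium-free M9 salts, with a little Casamino Acids for carbon plates and mannose for nitrogen plates. Your cells, however, are E. coli MG1655, which respires well in the standard assay and uses ammonium. The borrowed genes simply make light, so proceed as usual.

1. Swab fresh colonies into IF-0a and mix gently until no clumps remain.
2. Follow Biolog's E. coli procedure to reach a final density of 85% transmittance, with Dye Mix A at 1×. Allow about 12 mL per plate, and do not dilute it further.
3. Use this suspension directly for PM1 and PM2A, where each test well supplies the carbon source.
4. For PM3B, add sodium succinate to 20 mM and ferric citrate to 2 µM. These wells test nitrogen sources, so the carbon has to come from your mix.
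5. Dispense 100 µL per well, preparing three plates of each type.
6. Incubate at 28°C and record color every 15 minutes for 48 hours. Expect slower development than at 37°C.
7. Call a substrate positive only if its replicate curves consistently rise above the negative control in well A1.

As a routine check, glucose on PM1 and ammonia on PM3B should both turn purple. If they stay pale, look first at colony age, cell density and whether the dye and succinate went in. Report your positives as substrates that support respiration, since dye reduction can occur without growth.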